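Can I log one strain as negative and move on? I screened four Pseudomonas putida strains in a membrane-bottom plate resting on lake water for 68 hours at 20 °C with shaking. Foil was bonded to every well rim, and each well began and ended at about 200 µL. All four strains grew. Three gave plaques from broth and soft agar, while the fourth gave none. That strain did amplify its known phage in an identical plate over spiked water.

Yes, record it as "no phage detected in this sample under these conditions."

Negatives from this kind of plate become doubtful when wells sit under a loose lid. They can then lose liquid despite the water beneath them, reducing broth titres and wiping out recovery from agar. Your foil closed each well and the volumes held, so that explanation does not apply. The spiked plate also shows that this strain supports enrichment in your setup. Purify plaques from the three positives, and try another water source for the fourth.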